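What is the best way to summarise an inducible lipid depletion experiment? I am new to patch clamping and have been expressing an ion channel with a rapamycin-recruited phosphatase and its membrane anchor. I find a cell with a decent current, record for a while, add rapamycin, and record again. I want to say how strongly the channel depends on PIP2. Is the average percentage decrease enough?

First find out whether your starting current is intact. The phosphatase is active all along, and Pseudojanin with its anchor can practically silence KCNQ1/KCNE1 without rapamycin. Your percentage would miss that entirely. Some labs use recruitment successfully even with KCNQ channels, so test your own setup.

1. Stop requiring a decent current, since that excludes the most affected cells. Choose by fluorescence.
2. Prepare active enzyme plus anchor and, crucially, dead enzyme plus anchor. Add channel-only cells to validate the dead control, and enzyme without anchor to assess the anchor's role.
3. Record 10–25 cells per group without rapamycin, at a fixed delay after break-in.
4. Divide current by capacitance. At each voltage, the fraction already lost is 1 − (mean test density / mean dead-control density).

With matching baselines, compare your percentage decreases against dead controls followed for equally long. With reduced baselines, report the reduction and explain that the drug response concerns only what survived. If too little survives to study, consider a voltage-sensitive phosphatase, or try briefer expression and recheck.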